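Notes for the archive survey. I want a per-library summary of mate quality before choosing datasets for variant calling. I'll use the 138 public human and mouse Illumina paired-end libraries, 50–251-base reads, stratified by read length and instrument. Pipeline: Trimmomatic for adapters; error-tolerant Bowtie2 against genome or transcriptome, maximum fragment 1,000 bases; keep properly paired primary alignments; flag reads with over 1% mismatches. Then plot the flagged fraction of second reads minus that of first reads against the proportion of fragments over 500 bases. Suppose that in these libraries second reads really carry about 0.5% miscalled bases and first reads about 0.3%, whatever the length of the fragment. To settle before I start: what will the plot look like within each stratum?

Let's follow a miscalled base from the sequencer to the plot. We start with 0.5% errors in second reads and 0.3% in first reads at every fragment length, so any slope would have to arise in processing.

Trimmomatic comes first. Fragments shorter than the read get clipped, which can change how many mismatches trigger a flag: a 100-base read needs two, but a 99-base read needs only one. That raises the gap between mates from roughly 5 to 13 percentage points for those reads, so even if a tenth were clipped this way, the library would move by under one point. Default palindrome trimming also drops the second read of such pairs, removing them from our count. Only libraries with heavy read-through should shift much.

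Next, could Bowtie2 link length to errors? It loses very poor reads and pairs spanning over 1,000 bases, including some that cross introns in genomic alignments. That can distort the horizontal axis. But our reads typically carry zero to two errors, well within its tolerance, and selecting on length cannot enrich for errors that are independent of length. A slope would require substantial misalignment affecting one mate specifically in long-fragment libraries, which is unlikely among proper pairs.

Finally, we count mismatches, which include real variants. These reach both mates about equally. They don't cancel exactly at a threshold, but at roughly 0.1% they alter the gap modestly and have no reason to track fragment length.

So within each stratum we should see an essentially flat band above zero. Assuming independent errors, its height is roughly 8 percentage points for 50-base reads, 5 for 100, 10 for 150 and 9 for 250. Those differences come from applying the 1% cutoff to whole numbers of mismatches, so we should keep the read lengths separate, as planned.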